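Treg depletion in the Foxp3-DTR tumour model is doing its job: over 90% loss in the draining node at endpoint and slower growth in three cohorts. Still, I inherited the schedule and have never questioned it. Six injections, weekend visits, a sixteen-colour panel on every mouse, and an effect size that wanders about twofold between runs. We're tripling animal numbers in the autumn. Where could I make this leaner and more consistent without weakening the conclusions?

I'd test a shorter schedule once before autumn, then trim the panel and standardise the start of treatment.

1. Compare your six injections with twice-weekly dosing (Monday and Thursday) at your current dose, two consecutive weekday doses, and toxin-treated DTR-negative controls, using about eight mice each. Tregs rebound within days, so twice weekly is my pick for sustained depletion, while a pulse may suffice to show tumour control with less autoimmunity. Decide beforehand what loss of effect you'd accept.
2. Check depletion in blood just before a repeat dose, and in tumours from a few extra mice, since endpoint nodes can hide rebound.
3. Run a short panel on everyone: viability, CD45, CD3, CD4, CD8 and Foxp3, plus counting beads. Reserve sixteen colours for five or six per group, randomly chosen in advance.
4. Use one toxin lot in single-use aliquots and one tumour cell bank at a fixed passage. Randomise at a set tumour size if treating established tumours, and measure blind.
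5. Run balanced blocks and analyse log tumour volume, accounting for cohort and repeated measures. A twofold wander can be ordinary sampling noise, so power for your smallest effect. You may not need triple the mice.

Weekend welfare checks may still be needed, particularly from the second week, when autoimmunity emerges, so arrange cover with the facility now.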